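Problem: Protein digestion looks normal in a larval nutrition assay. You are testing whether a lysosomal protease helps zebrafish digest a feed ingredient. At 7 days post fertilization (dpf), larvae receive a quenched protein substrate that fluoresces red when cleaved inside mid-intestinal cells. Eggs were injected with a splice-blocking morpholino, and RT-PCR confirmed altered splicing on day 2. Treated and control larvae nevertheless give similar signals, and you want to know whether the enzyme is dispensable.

Likely cause: The injected oligo has largely worn off by day 7, allowing the enzyme to return.

Remedy: Supply the same morpholino in the water shortly before the assay. The specialized enterocytes of the mid-intestine engulf luminal fluid, and although some oligo stays in endosomes, enough reaches the RNA to give partial knockdown. You need neither gavage nor a cell-penetrating version.

1. Prepare 20 µM morpholino in fish water (20 nmol per millilitre), along with a matched control bath.
2. Add uninjected siblings to each at 6 dpf and leave them for 24 hours.
3. Give the substrate at 7 dpf, maintaining the oligo concentration throughout. If the protease is long-lived, allow about 48 hours of exposure and assay on day 8.
4. Map delivery in separate larvae with fluorescein-tagged oligo. It should label the segment that stains for horseradish peroxidase after a two-hour soak at 10 mg/ml. Score digestion only there.
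5. Pool 50–100 dissected intestines from larvae given tagged oligo and sort the fluorescein-positive cells. Compare their correctly spliced transcript with that of tagged-control cells by quantitative RT-PCR. Unsorted tissue can hide a real reduction.
6. If delivery is in doubt, bathe GFP-expressing larvae in untagged anti-GFP morpholino for 48 hours and look for partial dimming in that segment. Use corrected fluorescence = integrated density − (area × mean background). A fluorescein tag would mask the decrease.
7. Confirm any digestion defect with an independent oligo and a concentration series that includes 20 µM. Feed fluorescent microspheres to rule out altered intake or transit.

Limits: Support for immersion covers only a few genes, so step 5 matters for each new one. Do not assume that it works in other tissues, at other ages, or after washout. If digestion still looks normal, residual enzyme may be sufficient, and you will need a mutant before calling the protease dispensable.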